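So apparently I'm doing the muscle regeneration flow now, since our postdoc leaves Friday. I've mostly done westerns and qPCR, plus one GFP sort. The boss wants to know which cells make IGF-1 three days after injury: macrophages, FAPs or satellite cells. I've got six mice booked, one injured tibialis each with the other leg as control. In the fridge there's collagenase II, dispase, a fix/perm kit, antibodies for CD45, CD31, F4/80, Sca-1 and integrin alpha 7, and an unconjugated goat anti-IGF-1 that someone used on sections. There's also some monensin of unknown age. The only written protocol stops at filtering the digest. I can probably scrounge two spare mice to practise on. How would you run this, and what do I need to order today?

I'd sort the three populations and run Igf1 qPCR. IGF-1 is secreted and can bind to cells that didn't make it, and an unvalidated goat antibody could give convincing background in macrophages, so skip the monensin and fix/perm.

Today, book the sorter and order:
- DAPI, Fc block and compensation beads.
- Ly6G and Siglec-F antibodies in one spare colour, to exclude neutrophils and eosinophils. Check your existing conjugates are compatible.
- A low-input RNA kit and primers for Igf1, Adgre1, Pdgfra, Pax7 and two reference genes.

Practise with the postdoc before Friday, ideally including a day 3 injury, since the gates shift. Filter the digest, block, stain for 30 minutes on ice, wash and add DAPI. Using a 100 µm nozzle, sort live singlets into lysis buffer, aiming for at least 2,000 each:
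- Macrophages are CD45+ F4/80+ Ly6G/Siglec-F negative.
- FAPs are CD45− CD31− Sca-1+ α7−.
- Satellite cells are CD45− CD31− Sca-1− α7+.

Bring unstained cells, single stains and fluorescence-minus-one controls for F4/80, Sca-1 and α7. Uninjured legs yield few cells, so you may need to pool pairs.

Check purity with the marker genes, and report cell numbers alongside expression, since macrophages will probably dominate numerically. If the boss wants protein, try ELISA on medium from sorted cells, or co-stain sections with your goat antibody, which shows where IGF-1 sits but not necessarily which cells made it.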